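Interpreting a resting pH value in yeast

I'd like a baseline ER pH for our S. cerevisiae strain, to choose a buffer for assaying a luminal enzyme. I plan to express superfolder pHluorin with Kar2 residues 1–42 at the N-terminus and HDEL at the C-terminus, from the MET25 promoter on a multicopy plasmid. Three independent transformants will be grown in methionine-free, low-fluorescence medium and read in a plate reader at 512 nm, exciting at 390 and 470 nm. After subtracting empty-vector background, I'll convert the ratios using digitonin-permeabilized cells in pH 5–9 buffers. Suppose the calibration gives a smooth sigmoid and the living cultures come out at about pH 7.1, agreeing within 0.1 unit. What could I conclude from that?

The first thing I'd weigh is where the signal comes from, because yeast cytosol is also near neutral and a good calibration says nothing about location. Strong multicopy expression could leave some probe untranslocated or saturate HDEL retrieval. However, Kar2 residues 1–42 provide an effective signal sequence, and the superfolder scaffold folds well in the oxidizing lumen, so a small cytosolic pool shouldn't outshine the ER. To hide an ER at, say, pH 6.5, roughly half or more of the signal would have to come from a more alkaline cytosol, which is unlikely with this design. Probe escaping to the Golgi, vacuole or acidic medium would tend to lower the reading, and 7.1 gives little hint of that. A quick look for perinuclear and cortical rings would confirm the location.

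Digitonin also deserves a thought, since it acts on sterols and opens the plasma membrane much more readily than the sterol-poor ER. Your calibration only needs protons and buffer to equilibrate, though, and the ER is quite leaky to small ions. A lumen that stayed sealed would give a flattened or drifting response, so a smooth sigmoid with a normal ratio range argues against a meaningful error.

Finally, the cells could use up glucose or oxygen while settled in the wells, and starvation acidifies them. That matters with long waits or sugar-free washes, but should be minor in growing cultures read promptly in their medium.

You could reasonably conclude that the resting ER lumen of your strain is near neutral, at about pH 7.1 under these growth conditions. The absolute uncertainty is perhaps 0.2 unit as a rough estimate, somewhat wider than the agreement between transformants. That is ample for choosing a buffer, and I'd start with 50 mM MOPS or HEPES adjusted to pH 7.1 at the assay temperature.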